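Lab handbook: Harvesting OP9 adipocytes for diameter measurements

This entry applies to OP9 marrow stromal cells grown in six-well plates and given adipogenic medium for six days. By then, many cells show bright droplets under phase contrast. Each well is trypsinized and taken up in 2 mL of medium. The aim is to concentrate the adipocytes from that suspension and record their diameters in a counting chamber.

Check both pellet and upper fractions before discarding either, because cultures differ in buoyancy for unknown reasons.

1. Reserve a mixed, unspun aliquot, since complete recovery is unproven.
2. Spin gently and keep the pellet. Expect every stage there, about 7–40 µm, with many cells above 35 µm that skimming would miss.
3. Compare counts above 30 µm with the aliquot to reveal losses.
4. Harvest and wash any floating layer, as human marrow stromal, C3H10T1/2 and mouse ear mesenchymal adipocytes can rise.
5. Purify pelleted adipocytes or select diameters by gentle size sorting, because large cells rupture easily.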